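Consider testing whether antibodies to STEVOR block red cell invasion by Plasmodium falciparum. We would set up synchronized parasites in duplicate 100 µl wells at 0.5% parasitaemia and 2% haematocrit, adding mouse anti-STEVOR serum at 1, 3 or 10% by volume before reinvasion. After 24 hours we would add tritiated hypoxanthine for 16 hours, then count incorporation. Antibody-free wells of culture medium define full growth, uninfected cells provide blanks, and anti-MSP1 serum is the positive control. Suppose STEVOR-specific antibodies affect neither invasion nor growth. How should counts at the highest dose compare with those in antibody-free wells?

I'll follow a parasite in the highest-dose well. As a schizont it sits in medium that is now one tenth mouse serum. Its merozoites emerge into that mixture and have only minutes to invade, and the resulting rings stay in it until harvest at 40 hours. A parasite in the antibody-free well meets no mouse serum at all, so the wells differ by much more than anti-STEVOR.

Would it notice? Mouse serum can contain natural antibodies against human red cells, complement unless heated, and other components that cultured parasites tolerate poorly. At 1% I would expect little effect, but at 10% a loss of invasion or growth amounting to tens of percent is plausible, as a rough estimate that will vary by batch. That is as large as a convincing specific block, and it would also be dose dependent.

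Then the surviving parasite takes up label. The serum is still there, supplying unlabelled purines and enzymes such as xanthine oxidase that can consume hypoxanthine. This is probably secondary, but it also lowers counts. Neither the uninfected blanks nor anti-MSP1 serum would expose these effects.

I therefore expect counts at 10% to fall below those in antibody-free wells even though the STEVOR antibodies do nothing, by an amount that has to be measured. I would define full growth with pre-immune or adjuvant-only mouse serum at each matching concentration, heat-inactivating all sera and adsorbing them on uninfected red cells, or compare purified immune and control IgG. Against that matched control, counts should be about equal.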